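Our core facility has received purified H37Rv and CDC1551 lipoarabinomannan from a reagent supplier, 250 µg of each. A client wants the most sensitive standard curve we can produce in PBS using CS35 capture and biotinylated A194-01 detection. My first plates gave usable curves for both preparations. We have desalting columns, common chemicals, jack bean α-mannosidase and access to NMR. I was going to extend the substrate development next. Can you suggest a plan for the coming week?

Spend the week on base treatment of the LAM. Longer development amplifies background along with signal, whereas deacylation should move saturation down by something like eight- to tenfold. The likely explanation is that succinate on the penultimate arabinose, along with other esters, keeps antibodies off many termini. Leave the mannosidase in the freezer, since cap removal is not known to help this sandwich.

On the first day, take paired aliquots of each preparation. Dilute one with an equal amount of 0.5 N NaOH for a final 0.25 N, and incubate at 37 °C. Withdraw samples after 30, 60 and 120 minutes, because the usual two hours is a convention. Quench each with equimolar acid and pass it through a desalting column. Its native partner should receive already neutralized reagents and otherwise identical processing.

On the second day, measure recovered carbohydrate and adjust the pairs to match. Coat plates with CS35 at 10 µg/mL. Resist screening the products as directly coated antigens: with their anchor fatty acids gone, they will probably stick badly, and you could discard your best material. Antibody capture avoids that problem.

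On the third day, block with 1% BSA and load twofold PBS dilutions beginning near 12.5 ng/mL, giving treated samples three or four extra dilutions. Leave them for 90 minutes at room temperature, then use A194-01 at 250 ng/mL and streptavidin-HRP. Repeat over a broader span if any curve lacks a top or bottom.

Finally, fit the curves, divide each native EC50 by its deacylated counterpart, and retain the shortest treatment achieving the full gain. Quote detection limits separately, based on mean blank plus three standard deviations. An unchanged curve calls for a recovery check and, if enough remains, proton NMR for residual succinate near 2.4–2.6 ppm.

Tell the client that the result applies to this pair in buffer, that aggregate dispersal may contribute, and that treated standards cannot calibrate untreated samples.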